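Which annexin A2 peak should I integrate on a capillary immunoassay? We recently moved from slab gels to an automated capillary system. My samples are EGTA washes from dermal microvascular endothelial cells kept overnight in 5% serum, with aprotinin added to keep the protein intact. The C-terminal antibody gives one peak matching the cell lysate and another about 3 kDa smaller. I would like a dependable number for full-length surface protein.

Best answer: Fix the culture step before integrating. Aprotinin blocks plasmin, but a chymotrypsin-like activity, probably from serum, can generate most of that smaller peak. Their products are so similar in size that your capillary may merge them, and chymostatin alone would leave plasmin working. Repeat the overnight incubation with 0.66 µM α2-antiplasmin and freshly added 30 µM chymostatin together. This advice rests on blots of one endothelial line, so also run each inhibitor separately and neither. Integrate the lysate-matched peak when the combination leaves only traces of smaller species.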